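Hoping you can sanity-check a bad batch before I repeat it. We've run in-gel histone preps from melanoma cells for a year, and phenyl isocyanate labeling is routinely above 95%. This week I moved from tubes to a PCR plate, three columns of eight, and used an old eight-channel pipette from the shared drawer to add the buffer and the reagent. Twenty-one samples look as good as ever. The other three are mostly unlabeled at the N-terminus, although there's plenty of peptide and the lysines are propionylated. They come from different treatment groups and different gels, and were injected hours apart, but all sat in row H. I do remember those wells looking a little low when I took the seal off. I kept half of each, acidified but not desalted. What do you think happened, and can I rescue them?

The pipette's row H channel probably underdelivered, and yes, you can very likely rescue them, since free N-termini can still be labeled. Too little buffer leaves the pH low, and too little PIC compounds it. A lifted seal along that edge is the runner-up. Dispense water at the same volumes and weigh each channel's delivery. If H is consistently accurate, incubate a sealed plate of water and look for evaporation.

Try one sample first, using a trusted single-channel pipette:

1. Dry it completely to remove the volatile acid.
2. Redissolve it in 20 µL of 100 mM TEAB and spot a trace on pH paper. Aim for pH 8 to 8.5, adding 1 M TEAB if necessary, because leftover acid is the main obstacle.
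3. Label with fresh PIC under your usual conditions, scaled to this volume. Alternatively, add 6 µL of 5% (v/v) PIC in anhydrous acetonitrile and incubate for 90 minutes at 37 °C. The weaker in-solution recipe (1%, 60 minutes) can leave gel-extracted peptides partly unlabeled.
4. Acidify, desalt and run it, then do the other two if labeling exceeds 95%.

If labeling stays low, desalt the others before relabeling, accepting some loss of short hydrophilic peptides such as the H3K4 forms. Compare the rescued samples with their groups and flag them in the analysis. The other 21 don't need repeating, but that pipette needs testing before it goes back in the drawer.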